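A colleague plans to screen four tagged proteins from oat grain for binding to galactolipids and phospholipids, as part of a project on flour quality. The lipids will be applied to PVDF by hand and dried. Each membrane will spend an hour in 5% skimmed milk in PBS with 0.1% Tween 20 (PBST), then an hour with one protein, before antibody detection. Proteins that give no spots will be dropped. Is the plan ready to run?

Merge the milk and protein incubations into a single step of 1.5 hours. Prepare the 5% milk in PBST fresh, stir in the tagged protein at 1–5 µg/mL, and lower the dried membrane directly into it. Rock at room temperature, wash four times for 10 minutes in PBST, and continue with the antibodies as planned.

The reason is that lipid spots on hand-spotted PVDF can come out faint, inconsistent or missing when the blocker goes on first. Since this screen discards anything blank, it could throw away a real binder. The merged step gives stronger, more consistent spots while negative controls remain blank. Some of that benefit may come from the extra half hour with protein, although bench experience suggests that time adds little.

The plan also needs a solvent spot, nonbinding lipids, an unrelated protein with the same tag and a known binding pair. For weak spots, increase the lipid concentration, since extra protein risks background.

With these changes the screen should go ahead, and new hits should be verified by microscale thermophoresis.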